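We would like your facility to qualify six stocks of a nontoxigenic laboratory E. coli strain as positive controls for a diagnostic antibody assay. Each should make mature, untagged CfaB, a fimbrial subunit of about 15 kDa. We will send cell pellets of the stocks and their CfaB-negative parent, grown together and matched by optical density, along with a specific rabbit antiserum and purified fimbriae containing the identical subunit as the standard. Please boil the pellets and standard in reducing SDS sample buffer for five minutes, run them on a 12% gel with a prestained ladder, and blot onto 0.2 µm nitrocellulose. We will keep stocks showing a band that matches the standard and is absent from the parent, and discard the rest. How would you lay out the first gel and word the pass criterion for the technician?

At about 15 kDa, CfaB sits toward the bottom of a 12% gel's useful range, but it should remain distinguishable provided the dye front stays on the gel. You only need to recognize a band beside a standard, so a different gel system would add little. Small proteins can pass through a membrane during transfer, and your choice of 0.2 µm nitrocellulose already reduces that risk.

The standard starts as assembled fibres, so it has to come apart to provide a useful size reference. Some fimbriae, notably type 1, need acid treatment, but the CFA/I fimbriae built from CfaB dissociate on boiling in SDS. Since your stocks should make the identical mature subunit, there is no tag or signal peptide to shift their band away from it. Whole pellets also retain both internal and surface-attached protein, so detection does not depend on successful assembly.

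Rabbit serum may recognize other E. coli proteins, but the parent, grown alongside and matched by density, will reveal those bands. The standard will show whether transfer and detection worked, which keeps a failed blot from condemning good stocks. Good stocks could still fail on position, however. There is experimental evidence on CfaB, though not much, that whole-cell lysate can slow it, leaving its band above that of purified fimbriae even though the subunits are identical. I could not predict that from your description, and its cause is unsettled. To see whether it happens on our gels, I would mix some standard into parent lysate before adding sample buffer, aiming for a band about as strong as the stocks should give, and run it beside the pure standard.

Across ten wells, I would load the ladder, unspiked parent, three stocks, spiked parent, pure standard and the remaining three stocks. Every lysate lane would receive the same cell equivalents, and we would keep the dye front on the gel.

For the technician, I would write: "Use the spiked parent as the position reference. Pass a stock if it has a band near 15 kDa that aligns with this reference and is absent from the unspiked parent. Both bands may lie above the pure standard. If the reference band is missing or the match is doubtful, repeat the blot before discarding anything."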